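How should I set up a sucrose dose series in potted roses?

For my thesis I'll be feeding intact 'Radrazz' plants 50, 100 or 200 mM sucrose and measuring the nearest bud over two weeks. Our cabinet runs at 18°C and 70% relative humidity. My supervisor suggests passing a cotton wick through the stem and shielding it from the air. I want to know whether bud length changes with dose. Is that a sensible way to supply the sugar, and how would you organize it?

Yes, follow your supervisor's suggestion. Wicks become questionable in these roses with sugar at 300 mM or more, where evaporation produces crystals along even shielded cotton. Those solutions are better fed through the cut central stalk of a leaf. Your series stops at 200 mM, and protected wicks are suitable for 50–200 mM sucrose at your temperature and humidity. At 200 mM, wick-fed sucrose does reach the stem.

I would organize it like this:

1. Choose plants at a similar stage, pick the same node on each, and assign treatments at random.
2. Prepare your three sucrose solutions, a water control and a mannitol control. Mannitol at 100 mM is workable, but it is an osmotic match only for your middle dose.
3. Measure each target bud before feeding starts.
4. Use a needle to draw the cotton through the stem near that bud, keeping the position consistent. Thread the controls too, so that every plant has the same wound.
5. Put the wick into a supported reservoir, make sure the cotton is wet, and cover the exposed length against drying.
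6. Refill as needed throughout the two weeks, and keep the cabinet at its planned settings.
7. Measure the buds on a fixed schedule, and compare each dose with the controls, treating the plant as the replicate.

As in any feeding experiment, a claim of no effect needs evidence that the substance arrived. You can get that from extra plants given about 3% of their sucrose as ¹³C-sucrose, comparing their stems on days four and eight with those of plants wick-fed water. Keep lighting uniform as well, since in low light sucrose can enter the stem without releasing buds.

Nothing in your design calls for a different route. Use protected wicks for all three doses.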